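A hasty reader of a radiolabelled drug's plasma profile might decide that a missing metabolite never circulated, since nearly all the radioactivity was recovered. Yet a fragile metabolite can vanish during lengthy preparation, probably by turning into another that keeps the label. In general, recovering the material does not prove that its form survived handling.

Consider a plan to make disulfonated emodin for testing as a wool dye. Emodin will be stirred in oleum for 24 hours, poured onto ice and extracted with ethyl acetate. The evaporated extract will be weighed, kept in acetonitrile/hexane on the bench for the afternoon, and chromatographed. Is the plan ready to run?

It is the pause before separation that matters, because an unstabilised mixture can keep trading its original components for their products. Here the disulfonic acid corresponds to the fragile metabolite, and the crude weight offers the same false comfort as recovered radioactivity. Finding none after the column, the chemist might wrongly blame weak oleum.

In acetonitrile/hexane at room temperature, crude di- and trisulfonated emodin lose all their extra groups within about three hours, presumably by hydrolysis. No disulfonated isomer is spared. The plan is therefore a good route to the one stable monosulfonic acid, but needs changing for this dye. Omit the afternoon's wait, record a proton spectrum immediately and attempt the separation at once. Recheck the isolated material before dyeing, since its survival is not assured.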